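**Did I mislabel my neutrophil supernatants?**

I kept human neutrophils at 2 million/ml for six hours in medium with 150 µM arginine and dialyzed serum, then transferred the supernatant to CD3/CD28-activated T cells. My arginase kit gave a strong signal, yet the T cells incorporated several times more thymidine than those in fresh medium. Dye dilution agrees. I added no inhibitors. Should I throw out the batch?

**Best answer:** Keep it, because a boost is expected at six hours. Neutrophils shed a small T cell stimulant within minutes, whereas arginase takes roughly two to three days of conditioning to override it. Your kit shows what the enzyme can do under ideal conditions, which says little about how much arginine your medium has lost.

Repeat at the same density, collecting at 0.5, 24, 48 and 72 hours. Measure arginine in each sample and divide proliferation by the same donor's activated medium control. Expect early enhancement followed by suppression, although your switching point may vary.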